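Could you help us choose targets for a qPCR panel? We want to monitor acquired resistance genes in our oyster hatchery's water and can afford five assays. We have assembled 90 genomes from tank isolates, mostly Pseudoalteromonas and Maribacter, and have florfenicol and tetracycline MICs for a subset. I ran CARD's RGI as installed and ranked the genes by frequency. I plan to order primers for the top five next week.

Hold the order until you have recounted the carriers. By default, RGI withholds Loose hits, meaning those below a gene's bitscore cutoff, and that line can be drawn so tightly that a full-length floR with 99% identity misses it. Your genera are sparsely represented in CARD. If your tanks share one such variant, your commonest gene could be missing from the ranking altogether.

First, and most importantly, rerun all 90 genomes through `rgi main` with `--include_loose`. The `--include_nudge` option is no substitute, because it promotes Loose hits at 95% identity or above without considering length.

Second, filter protein homolog hits in every category. Begin with at least 80% identity and 80–120% of reference length, and make sure most of the reference is aligned.

Third, check those unvalidated thresholds by ordering the hits by identity and looking for a break above the mass of weak matches. Review anything in between, and anything with a `Best_Hit_Bitscore` narrowly below its `Pass_Bitscore`.

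Fourth, put every assembly through ResFinder without discarding imperfect matches.

Fifth, accept intact genes on which both tools agree, and decide the rest by direct alignment. Look for adjacent mobility genes and unusual GC content as signs of acquisition.

Sixth, compare the calls with your MICs, without expecting perfect agreement. For resistant isolates lacking an explanation, examine the annotation and accessory genes, and keep those candidates on a separate list. Resistance caused by point mutations needs a different analysis.

There is little evidence on how often the defaults miss genes, and cutoffs can change, so include a known variant carrier as a control if you have one. Record negatives as "not detected", with versions and thresholds.

Now rank the genes again and choose your five. Design primers against regions conserved among your own copies, since these may differ from the database references.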